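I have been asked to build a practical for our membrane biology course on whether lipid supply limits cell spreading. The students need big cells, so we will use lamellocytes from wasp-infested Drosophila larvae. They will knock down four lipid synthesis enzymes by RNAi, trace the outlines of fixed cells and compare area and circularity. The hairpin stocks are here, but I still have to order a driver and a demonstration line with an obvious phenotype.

My first thought was atilla-Gal4, but it starts only during differentiation and could leave plenty of enzyme behind. I will order Tep4-Gal4 (Bloomington 76750) and cross it to each hairpin. Despite its progenitor label, it is active in lamellocytes, more strongly than atilla-Gal4. It also spares plasmatocytes, so students can judge depletion against neighboring cells by antibody staining, a check these enzymes still need. For the demonstration I want frl, Rac2 or Cdc42 RNAi, which gives star-shaped cells. The textbook choices, WAVE and Arp2/3, would leave the class looking at normal lamellocytes.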